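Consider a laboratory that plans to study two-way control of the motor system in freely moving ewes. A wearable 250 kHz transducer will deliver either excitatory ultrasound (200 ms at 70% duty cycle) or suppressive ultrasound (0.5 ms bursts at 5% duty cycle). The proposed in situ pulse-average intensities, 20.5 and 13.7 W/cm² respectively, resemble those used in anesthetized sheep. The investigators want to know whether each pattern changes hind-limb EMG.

An anesthetized animal cannot show whether a setting will disturb it when awake. Both proposed settings provoke head shaking or sudden movement in most awake ewes, although a sizable minority accept the excitatory one. Acclimation to mock headgear does not prevent this, and the suppressive setting does it despite negligible predicted heating. Sensation in the scalp and startle at audible pulsing are both candidate explanations, and the behavior need not signify pain.

The intensity must therefore be chosen animal by animal, before data collection. Begin by estimating in situ intensity as 0.256 times the free-water value. Give about ten seconds of suppressive pulsing and observe the ewe. If she reacts, reduce the intensity and repeat until she remains undisturbed. Then carry out the same procedure for excitatory pulsing, using five 200 ms sonications per test. Record a separate dose for each pattern.

Most ewes finish near 5 W/cm² in situ, equivalent to about 20 W/cm² in water. This is roughly a third of the proposed suppressive intensity and a quarter of the excitatory one. It is a guide for planning, and an occasional animal needs much less.

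Suppression remains measurable at these doses. One minute of sonication to motor cortex or thalamus during treadmill walking reduces contralateral gastrocnemius amplitude by about 5%, and it recovers within two minutes. Confirm this with bilateral EMG in 30-second segments, randomizing on-target, off-target and no-ultrasound sessions. Excitation typically evokes contralateral EMG responses in fewer than one trial in ten, without visible leg movement. A sudden jerk should therefore not be scored as motor stimulation.

More intensity does not clearly bring larger responses. Where it is needed, film brief, randomized sham, tolerated and original exposures within approved welfare limits, and score them blind to learn whether reactions track dose. Retain the original intensity for ewes that stay calm under it, and study the rest at their own tolerated doses.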